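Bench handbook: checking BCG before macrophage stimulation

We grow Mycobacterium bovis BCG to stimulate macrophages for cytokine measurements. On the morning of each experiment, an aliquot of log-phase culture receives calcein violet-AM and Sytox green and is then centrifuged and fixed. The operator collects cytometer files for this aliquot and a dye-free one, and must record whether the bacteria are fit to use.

Aim for roughly 90–95% calcein-only and no more than 5% Sytox-only.

1. Set calcein positivity from the dye-free aliquot, because it shows autofluorescence.
2. Fit the Sytox border around the stained live population, because intact bacteria pick up some green.
3. Allow nothing for poor uptake or fixation, because calcein loads well and both dyes persist.
4. At 60–70%, recheck the border and inoculation date, because ageing cells turn double-positive.
5. Confirm the target with fresh and heat-killed BCG mixtures, because it is borrowed from one M. tuberculosis strain.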